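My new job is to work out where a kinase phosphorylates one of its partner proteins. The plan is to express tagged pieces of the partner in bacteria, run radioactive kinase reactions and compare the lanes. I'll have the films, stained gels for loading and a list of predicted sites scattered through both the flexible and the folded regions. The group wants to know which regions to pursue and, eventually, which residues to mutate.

Above all, I need to retest any blank fragment that has predicted sites next to a shorter piece that keeps them. Simply crossing off empty lanes could lose candidates. With Aurora B and one kinesin, a longer fragment is negative while part of it labels well. That's only one pair of constructs, so I'll have to find out whether my protein does the same.

I'll draw boundaries around site clusters, including the ones in folded domains. There's no particular length to aim for. I'll also try to get folded full-length protein, and supply the activating partner if my kinase is an Aurora.

Each long and short pair goes into one experiment at matched loading. I need a known substrate, plus kinase-dead, tag-only and no-substrate controls, and I'll count only bands absent from those last three. Could I validate a blank by showing that another kinase labels the fragment? No, because Aurora A labels the very fragment that Aurora B misses.

If both lengths label, I keep the region and distrust my first run. If neither does and the known substrate works, the region moves down the list but stays on it. If just the short one labels, I keep the region and find the residue by alanine substitution or mass spectrometry. I won't know why the lengths differ. Perhaps the long one misfolds, or perhaps the short one exposes something normally out of reach. So I'll need evidence in native protein before calling the site real.

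For function, I'll test whether alanine and glutamate versions rescue a null. If both are expressed and fail while wild type rescues, the residue matters, though that won't prove phosphorylation. Brightness won't choose my mutants, since an essential residue can sit in a blank fragment. I'll put the shorter constructs in the cloning plan and rank the regions after the paired assays.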